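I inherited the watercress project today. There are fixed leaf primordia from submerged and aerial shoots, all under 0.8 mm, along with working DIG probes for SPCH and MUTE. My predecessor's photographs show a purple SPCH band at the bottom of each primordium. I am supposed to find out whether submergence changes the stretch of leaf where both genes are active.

Ordinarily I would trace the purple bands, but isolated SPCH cells nearer the tip might never have stained. I would then underestimate the shared stretch, and could mistake sparser expression underwater for a retreating boundary.

I need tyramide fluorescence, then. My question is regional, so separate DIG hybridizations will do, provided I change the detection.

After stringency washes, I'll quench with peroxide, block, and apply mouse anti-DIG followed by goat anti-mouse peroxidase, with washes after both. Alexa Fluor 488 tyramide comes next, titrated to leave sense samples dark. Two days in ClearSee with 1% Calcofluor White will give me cell outlines.

My confocal stacks must cover the apparently empty tips too. I'll mark epidermal cells containing granular clusters, express their distances from the base as fractions of primordium length, and compare the two genes' ranges in similarly sized leaves.

I can't assume that watercress has hidden cells, because support for this effect is limited. Developing some sibling primordia with NBT/BCIP will let me check.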